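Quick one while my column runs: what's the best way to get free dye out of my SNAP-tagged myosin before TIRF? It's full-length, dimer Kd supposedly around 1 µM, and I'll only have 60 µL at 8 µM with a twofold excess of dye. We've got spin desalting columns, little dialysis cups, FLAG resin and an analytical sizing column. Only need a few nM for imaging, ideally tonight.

Use two spin desalting columns back to back, which takes about 15 minutes and keeps the myosin concentrated. Equilibrate 0.5 mL columns in cold storage buffer with 1 mM DTT (and 300 to 500 mM KCl if it forms filaments), load all 60 µL, and spin as specified, typically 1,500 g for 2 minutes.

The sizing column would dilute you to around the Kd, and dialysis is too slow. FLAG resin is your fallback if a fluorescence gel scan still shows lots of dye at the front.

At a few nM, that Kd predicts almost all monomer at equilibrium, but dimers from the stock may last long enough to give plenty of runs. Keep the stock concentrated on ice, have each chamber ready, dilute into buffer with BSA immediately before loading, and image promptly. Kd doesn't tell you the dimer lifetime, so count runs in fresh fields against time since dilution to find your window.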